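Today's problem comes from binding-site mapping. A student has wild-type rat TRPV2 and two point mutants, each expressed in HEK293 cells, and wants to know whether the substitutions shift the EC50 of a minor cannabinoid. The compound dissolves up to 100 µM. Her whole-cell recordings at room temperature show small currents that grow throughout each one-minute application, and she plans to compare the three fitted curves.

Give each cell one agonist-free heat ramp to about 60 °C, and then measure its entire curve at a constant 42 °C. You need both parts. The ramp sensitizes the channel, but back at room temperature a weak agonist can still be far from steady state after minutes. Our student could then mistake a slower mutant for a less sensitive one.

So, in calcium-free solutions, hold at −70 mV and heat at 5 °C/s. Wild type should open steeply near 55 °C. Cool to 42 °C, record a stable baseline, and apply 10, 30, 60 and 100 µM, letting each response flatten. Subtract that baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Change coverslips after every cell.

Mutations can move the heat threshold and the standing current at 42 °C, so check both for each construct. Support for this approach is thin, which makes your own plateaus the real test. What you finally compare are apparent EC50 values for warm, heat-primed channels.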